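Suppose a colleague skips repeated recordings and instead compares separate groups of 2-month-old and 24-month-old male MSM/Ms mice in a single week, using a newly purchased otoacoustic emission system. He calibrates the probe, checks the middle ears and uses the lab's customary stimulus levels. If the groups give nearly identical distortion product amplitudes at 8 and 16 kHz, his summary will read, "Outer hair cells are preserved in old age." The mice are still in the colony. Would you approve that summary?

The recordings would support a statement about emissions, but the summary goes beyond them. Old males of this strain can produce nearly youthful amplitudes at these frequencies while lacking roughly half to three quarters of the outer hair cells at the nominally corresponding places. Separate age groups and a new instrument do not get around this. However well it is recorded, the emission sums activity along a stretch of cochlea and cannot establish local survival.

He should fix the recorded ears from both groups and stain them for myosin VI and with phalloidin. He should then count outer hair cells, separately from inner ones, in 100 μm lengths at 0.4, 1.0, 2.0 and 4.3 mm from the apex. The middle two sites nominally match his frequencies. Dividing each old count by the young mean for that site and multiplying by 100 gives percent survival. Normal amplitudes are no reason to discard a low value.

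Until then, approve only this wording: "Emissions were maintained under the conditions tested, but substantial outer hair cell loss cannot be excluded."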